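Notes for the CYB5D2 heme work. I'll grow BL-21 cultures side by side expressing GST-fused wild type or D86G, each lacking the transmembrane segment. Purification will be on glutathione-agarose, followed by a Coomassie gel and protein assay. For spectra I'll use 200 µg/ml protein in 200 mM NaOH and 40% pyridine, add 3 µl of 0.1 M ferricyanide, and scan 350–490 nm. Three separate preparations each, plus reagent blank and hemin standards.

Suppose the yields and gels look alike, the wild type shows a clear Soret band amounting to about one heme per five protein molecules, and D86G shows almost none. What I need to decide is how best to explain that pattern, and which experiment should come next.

I first want to know whether the signal is large enough to trust. A fusion of roughly 50 kDa at 200 µg/ml is about 4 µM, so one heme per five proteins gives about 0.8 µM and a Soret absorbance of roughly 0.07. Ferricyanide absorbs here too, roughly 0.3 near 420 nm if the volume is 1 ml, so the blank needs careful matching. Still, a subtraction error would have to follow genotype through three preparations and mimic the hemin standards, which seems unlikely.

Alkaline pyridine strips heme from protein, so I am measuring what survived purification. Could the mutant cultures simply supply less? With the same host, parallel growth and similar yields, I see little reason for a near-total difference. Partial wild-type occupancy is unsurprising when overexpression outruns heme synthesis.

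What I cannot separate is loss of a local interaction from disturbed folding. Glycine could loosen the pocket, and similar gels and yields would not reveal that, especially with GST keeping the fusion soluble.

My best explanation is therefore that wild-type CYB5D2 binds heme and D86G substantially weakens its binding or retention, without showing that Asp86 coordinates the iron. Next I would titrate hemin into both purified proteins at neutral pH, following the Soret difference spectrum against buffer and GST-only controls. I expect saturable binding by wild type and much weaker binding by D86G. Circular dichroism or thermal unfolding of the tag-free proteins alongside would show whether the defect is local or reflects broader misfolding.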